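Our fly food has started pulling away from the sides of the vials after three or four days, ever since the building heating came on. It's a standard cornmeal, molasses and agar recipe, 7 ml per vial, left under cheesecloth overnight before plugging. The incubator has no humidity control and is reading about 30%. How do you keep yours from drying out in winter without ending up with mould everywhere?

At 30% humidity the food is simply losing water, so raise the incubator to about 60%. A wide tray of water near the fan often does it. Change and scrub the tray weekly, and stay below about 70% to limit mould.

- Plug vials once they are cool and the condensation has cleared, usually after two to four hours, since overnight is too long in heated air.
- Store them in sealed bags at 4°C, use them within two to three weeks, and warm them before opening.
- Pour 10 ml, which shrinks more slowly.
- Include Tegosept at about 0.15% and propionic acid at about 0.5%, added below 60°C.

If the incubator won't hold humidity, use a loosely lidded box with a cup of water inside. A few drops of water will rescue vials that are already shrinking.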